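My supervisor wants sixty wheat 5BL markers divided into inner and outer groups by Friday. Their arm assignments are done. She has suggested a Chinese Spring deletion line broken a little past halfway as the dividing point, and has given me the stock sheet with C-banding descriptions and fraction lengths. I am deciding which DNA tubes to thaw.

One tube won't do. Banding can overlook a reattached distal fragment, like the one in 4AL-13, which would make outer markers look inner. I'll thaw her line plus at least two independent lines broken farther out, including its nearest neighbour. A marker goes in the inner group only if all are positive. If her line alone has it, I'll retest and place it from the others, binning shared exceptions separately. I'll also sort the lines until their scores nest best, taking their content and order from that pattern, because the sheet could be wrong on either.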